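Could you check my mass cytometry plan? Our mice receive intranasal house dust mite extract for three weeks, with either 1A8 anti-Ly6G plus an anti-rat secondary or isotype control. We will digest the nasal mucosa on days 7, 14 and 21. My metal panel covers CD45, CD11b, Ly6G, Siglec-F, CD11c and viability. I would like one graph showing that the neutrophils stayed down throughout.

Give that graph two curves, one for Siglec-F+ neutrophils and one for Siglec-F− neutrophils, with totals alongside. Over weeks, this regimen can suppress the first group while reducing the second erratically. A single curve would conceal which cells your mice lacked.

Inject a separately tagged anti-CD45 intravenously just before euthanasia to exclude circulating cells. Move Ly6G staining to after fixation and permeabilisation, since injected 1A8 masks the surface epitope. Gate live, single, extravascular CD11b+ Ly6G+ leukocytes and divide them by Siglec-F, setting the boundary with a sample lacking that antibody. Only the Ly6G− Siglec-F+ cells belong in your eosinophil gate.

Your instrument loses many cells during acquisition, so multiply each subset's fraction of live cells by the digest's live cell count. For every subset and day, report frequency, count and depletion, calculated as 100 × (1 − treated mean count / same-day isotype mean count), with a confidence interval.

Evidence for this unevenness is limited and laboratories disagree, so let your two curves establish whether it occurs with dust mite.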